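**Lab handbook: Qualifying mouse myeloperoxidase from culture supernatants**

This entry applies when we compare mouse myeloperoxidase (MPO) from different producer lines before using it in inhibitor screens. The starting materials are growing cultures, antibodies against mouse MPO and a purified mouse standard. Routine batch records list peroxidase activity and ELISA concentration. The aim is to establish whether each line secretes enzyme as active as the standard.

1. **Condition in darkness, in complete medium with catalase, replaced daily.** This is the decisive step. Hydrogen peroxide formed in culture destroys activity for good while leaving antigen, so unprotected batch ratios partly reflect each line's peroxide exposure.

2. **Titrate from roughly 0.5 µM to a plateau shared by all lines.** Evidence for rescue covers only a few lines, so verify it for mouse MPO using cultures with and without catalase. Catalase-treated untransfected cells supply the background.

3. **Harvest with 50 nM catalase and 1 mM PMSF, spin, and keep at −80°C.** These measures limit further damage but cannot undo earlier losses.

4. **Capture on plates coated with 2 µg/mL polyclonal antibody, wash, and apply TMB for 30–45 minutes.** Washing removes interfering serum and the catalase that would compete for peroxide.

5. **Quantify antigen in separate ELISA wells.** The activity reaction can ruin antigen.

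6. **Calculate 100 × active/total MPO, using the mouse standard for both curves.** Protected batches should approach that standard. Suspect the protein itself only if a shortfall remains when catalase is saturating.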